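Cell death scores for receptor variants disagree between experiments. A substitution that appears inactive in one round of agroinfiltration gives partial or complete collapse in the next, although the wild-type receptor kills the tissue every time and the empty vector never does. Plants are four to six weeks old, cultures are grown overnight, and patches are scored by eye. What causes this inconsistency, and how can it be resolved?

Most likely the variant is partially active and sits near the threshold for cell death. Small changes in expression tip it either way, while wild type is saturating and hides that variation. The main sources, in likely order, are these:

1. Plant and leaf age alter expression. Use a single sowing at four to five weeks and the same two leaf positions, with both controls on every leaf.
2. Overnight cultures reach different growth phases. Start from freshly streaked stocks, subculture to an OD600 near 1, and induce for two hours in infiltration buffer with 150 µM acetosyringone.
3. Temperature and humidity shift the response. Hold plants near 22°C on one shelf and infiltrate at the same time of day.
4. Visual scoring exaggerates borderline differences. Score blind at fixed times, backed by ion leakage.

The quickest test is to infiltrate variant and wild type side by side at OD600 0.5, 0.15, 0.05 and 0.015, equalizing total density with empty vector. If the variant fades first and diluted wild type becomes similarly erratic, the threshold explanation holds. A blot before collapse separates low abundance from low activity. If results instead follow particular cultures, retransform sequence-verified plasmid to exclude a mixed stock.

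Keep a dilute wild-type patch in future rounds as a sensitivity control, and report activity relative to wild type across at least three experiments.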